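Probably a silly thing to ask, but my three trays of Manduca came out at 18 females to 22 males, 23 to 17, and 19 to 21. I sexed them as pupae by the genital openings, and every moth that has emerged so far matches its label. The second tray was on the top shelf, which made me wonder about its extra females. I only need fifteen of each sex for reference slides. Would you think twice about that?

No, I wouldn't. A split at least as uneven as 23 to 17 turns up by chance in about 43% of trays of 40, and your total is exactly 60 females to 60 males. Sex in Manduca is set by the chromosomes, so the top shelf won't have changed it, and the emerging moths confirm your sexing.

Take five of each sex from each tray, keep a few spares for spoiled preparations, and go ahead with the slides.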